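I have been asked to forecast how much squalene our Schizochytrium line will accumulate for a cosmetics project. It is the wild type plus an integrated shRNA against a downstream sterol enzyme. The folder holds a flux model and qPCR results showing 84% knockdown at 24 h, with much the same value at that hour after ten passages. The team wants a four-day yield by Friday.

My first impulse is to fix the enzyme at 16% of parental capacity throughout. But the passage data only compare day-old cultures with other day-old cultures. Within a single run, I should expect this organism's silencing to slip, however steady the promoter's native transcript is. It lacks RNA-dependent RNA polymerase (RdRP), an amplifier of silencing, and that may be why.

So I need a lower late value. An added RdRP wins back around 20% at 96 h, and I can borrow that as the loss. Taken as points, it gives 0.84 − 0.20 = 0.64. Taken as a relative gain, it gives 0.84/1.2 = 0.70. I will let enzyme capacity climb from 16% to about 30–36%, which allows more squalene to drain into sterols.

That discount is indirect, so I will mark it as an estimate and rerun with losses of 5 to 35 points, a range based on judgement. If the project only pays at the optimistic end, I will request 60 and 96 h RNA from three independent transformants before anyone commits.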